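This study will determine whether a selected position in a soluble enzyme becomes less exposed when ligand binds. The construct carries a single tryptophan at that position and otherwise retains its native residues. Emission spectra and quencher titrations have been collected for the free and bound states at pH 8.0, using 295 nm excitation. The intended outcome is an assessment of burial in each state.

Conventional analysis attributes all emission excited at 295 nm to tryptophan, which overlooks tyrosines that ionize near pH 8. Their 340-345 nm fluorescence resembles partial exposure and can raise or lower quenching slopes.

Interpretation will therefore wait until a tryptophan-free construct has been measured in both states, with concentration, pH and settings held constant. If its signal is negligible, peaks and slopes will be analysed conventionally.

Otherwise, its absorbance at 295 nm will be titrated against pH beside free tyrosine. A fitted pKa near 8 will count as suggestive evidence only, pending checks of purity and folding. Any background subtraction will be reported as approximate.

The site will then be labelled with 7-azatryptophan, supplied before induction to a washed tryptophan auxotroph starved for about 30 minutes. Measurements will use 310 nm excitation and 380 nm detection, and will require preserved activity and kinetics and no band from unlabelled enzyme. Anisotropy decays will be fitted to r(t) = r₀exp(−t/θ). A change in θ from about 1 ns to the protein's tumbling time will indicate immobilization, consistent with burial.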